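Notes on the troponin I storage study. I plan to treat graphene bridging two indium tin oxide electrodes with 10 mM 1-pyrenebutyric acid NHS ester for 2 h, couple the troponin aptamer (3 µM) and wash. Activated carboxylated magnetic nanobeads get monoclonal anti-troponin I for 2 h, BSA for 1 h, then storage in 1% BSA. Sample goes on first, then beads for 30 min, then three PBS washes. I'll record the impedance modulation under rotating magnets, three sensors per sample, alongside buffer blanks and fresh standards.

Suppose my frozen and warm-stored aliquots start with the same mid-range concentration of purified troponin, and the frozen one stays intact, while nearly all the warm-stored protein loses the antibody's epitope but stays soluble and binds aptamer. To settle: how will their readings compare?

I start with what the rotating magnets act on. They pull on the beads, and moving beads tethered near the graphene shifts the charged complexes and their surrounding ions, making the impedance oscillate. The modulation should therefore follow the number of beads surviving the washes, which requires troponin to bind both aptamer and antibody.

Could troponin alone give that signal? The warm-stored protein will still occupy aptamers, and its charge may shift the baseline impedance. But it has no appreciable magnetic moment, so that shift won't oscillate with the magnets. With no beads present, I'd see only inductive pickup and any magnetoresistance of the graphene. Both appear in the blanks, and bound protein would have to alter them by as much as the whole mid-range bead signal to mislead me, which is implausible.

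Could beads stick to the damaged protein anyway? Troponin I is basic and the beads may retain some negative carboxylates, so a little adhesion is possible. To erase the difference, though, it would need to rival antibody binding despite BSA blocking and three washes at physiological salt. With the protein still soluble, I'd expect a small background at most.

So I expect the frozen aliquot to give a clear mid-range modulation matching the equivalent fresh standard, and the warm-stored aliquot to read much lower, near the buffer blank, with perhaps a little signal from surviving epitopes. That drop reports the loss of troponin able to complete the sandwich, even though the amount of soluble protein is unchanged.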